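Why might a powerful input seem to do nothing? A chemical that releases nitric oxide shifts the voltage of isolated snail neurons, yet barely affects them in intact ganglia. The tissue makes its own nitric oxide, probably enough to saturate the response. Blocking that production restores the effect.

Similarly, a truncated helicase, an enzyme that separates DNA strands, can run without added ATP. It probably brings nucleotide along from purification, since longer dialysis makes it depend on ATP again. In each case, the experimenter's zero is unlikely to be a true zero.

Exercise.

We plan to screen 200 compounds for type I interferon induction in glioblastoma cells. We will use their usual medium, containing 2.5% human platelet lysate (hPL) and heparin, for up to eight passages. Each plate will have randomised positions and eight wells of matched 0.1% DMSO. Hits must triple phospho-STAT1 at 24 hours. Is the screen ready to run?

Solution. Every hit is defined against wells that contain a biologically active mixture. If such a mixture already drives the measured response, the denominator grows and real effects shrink. The medium stands in for the ganglion, and the DMSO wells for the helicase without added fuel. True inducers could therefore miss the threshold, although primed cells might also overreact to some compounds. Blocking the pathway would destroy our readout, so we must remove the source.

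The screen is not ready. hPL can activate this pathway in glioblastoma cells, raising phospho-STAT1 and phospho-IRF3 even at 2.5%, and IFN-β and MxA transcripts at 5%. At the first passage, split cells into hPL and heparin-free 10% fetal bovine serum (FBS). After two or three passages, a starting estimate, compare unstimulated baselines, including FBS plus heparin. Require a low, stable FBS baseline and a clear response to added interferon. Then bank the cells and screen in one FBS lot.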